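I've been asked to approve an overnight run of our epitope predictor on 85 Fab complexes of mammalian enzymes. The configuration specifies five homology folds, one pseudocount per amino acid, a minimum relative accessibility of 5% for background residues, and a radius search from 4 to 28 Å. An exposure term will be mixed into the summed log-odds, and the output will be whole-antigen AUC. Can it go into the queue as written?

Tracing which data reach each stage, I find an entry requirement for the reference counts that doesn't apply at scoring. A table of frequency ratios can't reflect a group that was never counted. If that group is both distinctive and common among the test negatives, I'm giving away discrimination that would have been easy to get.

For these enzymes the uncounted group is the hydrophobic interior. Without it, the table compares one piece of surface with another, and those are much alike. I'd expect the sum to drop by roughly 0.03 AUC at this threshold. Won't the exposure term cover that? Not entirely, even with a new weight. Probably a wide patch's composition tells me something that exposure geometry can't. The run would finish without complaint, and I would take a needlessly low number for the method's limit.

I'll edit the configuration first. Because we score whole antigens, buried residues have to stay in the background, so the minimum accessibility goes altogether. Every residue more than 4 Å from the Fab will count, and each fold gets a fresh table. The radius search can stay, and I'll retune α in (1 − α) × sum + α × exposure. I'll have the job report the sum, exposure and their combination on the same folds, averaged within families, and then submit it.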